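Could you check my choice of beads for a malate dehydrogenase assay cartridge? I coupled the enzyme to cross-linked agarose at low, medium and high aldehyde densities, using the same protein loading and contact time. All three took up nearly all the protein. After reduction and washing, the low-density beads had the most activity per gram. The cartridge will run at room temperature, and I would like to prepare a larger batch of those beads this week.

Go ahead with the low-density beads. Sparse activation becomes a concern on hydrophobic carriers such as lignin, where the exposed backbone adsorbs protein and probably inactivates it. Your support is agarose, which is hydrophilic and binds very little protein by itself. Fewer attachment points there generally mean less distortion, which fits what you measured on the washed beads.

Scale up with the same protein-to-bead ratio, buffer, temperature and coupling time, and repeat your reduction and washing procedure. Mix gently enough to avoid breaking the beads.

For the batch record, calculate yield as (starting activity − unbound activity) / starting activity. Then assay a weighed sample and divide its activity per milligram of bound protein by that of the soluble enzyme to get recovery. Both figures should be close to those of your small batch.

Pack the cartridge, check the effluent for leaked enzyme, and run a standard repeatedly over the working period you need. If the response holds steady, the preparation is ready to use.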